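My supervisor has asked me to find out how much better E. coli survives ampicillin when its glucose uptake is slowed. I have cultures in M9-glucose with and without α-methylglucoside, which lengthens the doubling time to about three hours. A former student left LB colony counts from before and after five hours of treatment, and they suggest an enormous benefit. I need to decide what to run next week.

I will measure survival by most probable number in each culture's treatment medium, minus ampicillin. Rich agar can miss nearly all the wall-damaged survivors of fast growth while counting slow cultures fairly, so that enormous benefit might be only severalfold.

I'll wash pretreatment and treated samples, dilute each tenfold to extinction in at least three series, and wait until no new wells grow, allowing about four days for the slow medium. An MPN table gives the counts, and treated over pretreatment gives survival. Strains may differ, so I'll check parallel plates against liquid in each condition.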